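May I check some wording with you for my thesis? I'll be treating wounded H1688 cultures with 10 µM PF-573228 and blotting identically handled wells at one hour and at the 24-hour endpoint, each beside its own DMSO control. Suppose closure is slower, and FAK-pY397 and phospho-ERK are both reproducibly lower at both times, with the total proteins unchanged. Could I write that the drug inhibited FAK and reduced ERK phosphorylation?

Take those blots at face value and report both decreases. Lower pY397 would show that FAK was inhibited, and you would have measured the fall in phospho-ERK directly.

Trouble arises when someone assumes that fall from the pathway diagram or from slow closure. The same drug raises phospho-ERK in subconfluent Caco-2 cells in serum, and results are mixed between labs, so each system needs its own check. In the outcome you describe, that check is already complete: phospho-ERK is down early and late, under the conditions of your wound assay. There would be no increase to investigate.

Divide each phosphorylated signal by its total protein, and express the ratio relative to the DMSO control from the same harvest. Plot the independent repeats next to the closure data, with the sampling times in the legend. If the results come out as you suppose, write that PF-573228 reduced FAK and ERK phosphorylation at one and 24 hours and slowed closure, consistent with the usual pathway model.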